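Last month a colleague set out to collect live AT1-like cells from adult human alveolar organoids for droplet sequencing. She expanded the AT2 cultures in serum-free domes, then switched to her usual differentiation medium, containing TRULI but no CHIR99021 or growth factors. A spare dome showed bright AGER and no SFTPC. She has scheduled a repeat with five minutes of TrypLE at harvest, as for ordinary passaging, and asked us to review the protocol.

Her staining establishes marker expression but says nothing about recovery. That medium can leave adult organoids vacuolated and too tightly packed to separate alive. She should restore CHIR99021 and every growth factor, keeping TRULI for seven days, since LATS inhibition induces AGER anyway. Five minutes of digestion may still be far too short. She should budget thirty, triturate and examine every four, and stop at mostly single cells. The product will mix AT2 and largely transitional cells. As the gain in viability is unmeasured, she should count live AGER-positive singlets before sequencing.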